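The brain-scan denoiser ICA-AROMA begins from a random seed, and another seed removes different components from the same scan. The change can reverse a ranking of cleaning pipelines, yet resampling participants from one run shows none of it. Error bars omit whatever the repeats have in common.

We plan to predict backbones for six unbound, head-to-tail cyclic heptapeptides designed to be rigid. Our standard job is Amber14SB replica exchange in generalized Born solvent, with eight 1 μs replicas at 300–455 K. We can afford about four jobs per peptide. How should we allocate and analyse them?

Four standard jobs would share their torsional barriers, as those resamples share a seed. Here, though, new seeds are not enough. Coupled ψ flips can trap every repeat even at 455 K, giving a convincing wrong structure that invites blame on the solvent. Traps tend to differ between protocols, while the native basin recurs.

1. Run Amber14SB and Amber96, each with replica exchange and simulated tempering (10 μs, 300–500 K).
2. Discard the first 10% and combine equal numbers of 300 K frames.
3. Align backbones, retain principal components covering 80% of the variance, and take the largest HDBSCAN cluster's centroid.
4. If one protocol favours its own cluster, rerun it hotter with the model unchanged. Read a loss of population at 300 K as evidence of trapping.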